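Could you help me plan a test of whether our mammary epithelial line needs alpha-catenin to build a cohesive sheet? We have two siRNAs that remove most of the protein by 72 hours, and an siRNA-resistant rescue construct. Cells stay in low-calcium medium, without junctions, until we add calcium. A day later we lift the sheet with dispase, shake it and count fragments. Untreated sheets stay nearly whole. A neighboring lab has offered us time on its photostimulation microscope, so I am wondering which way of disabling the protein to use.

Use your siRNAs, with the rescue construct as the specificity control.

Optical disconnection is worthwhile when you need to break a linkage that is already under load and watch the next seconds or minutes. Knockdown is too slow for that, and a photocleavable insert cannot be assumed to release promptly either. One would then split the protein, bridge it with AsLOV2 V416L and Zdk2, and apply weak 458 nm pulses. Your cells, however, have no junctions until you add calcium. You can remove the protein beforehand and ask what they manage to build, so the speed of disconnection never enters into it.

1. Set up a nontargeting control, each siRNA separately, and the resistant construct with its matching siRNA. Give the other groups empty vector.

2. Keep the cultures in low calcium for the 72 hours of depletion, seeding them so that all reach confluence together.

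3. Blot parallel wells at calcium addition and at harvest. Confirm that depletion persists and that the rescue is expressed near the normal level.

4. Add calcium to all groups together and wait your usual 24 hours.

5. Check cell number and viability, since a sparse or dying layer also fragments. Stain spare wells for E-cadherin and actin to see what contacts have formed.

6. Lift the sheets with the same dispase treatment, photograph them, shake them identically and photograph them again. Record any that disintegrate during lifting.

7. Count fragments with the labels hidden and a fixed size threshold. Repeat with independent transfections, and treat those as your replicates.

If both siRNAs increase fragmentation and the resistant construct restores cohesion, you can conclude that the line needs alpha-catenin to build a cohesive sheet. That conclusion concerns the whole protein, including both its mechanical and signaling roles, which is what you asked about.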